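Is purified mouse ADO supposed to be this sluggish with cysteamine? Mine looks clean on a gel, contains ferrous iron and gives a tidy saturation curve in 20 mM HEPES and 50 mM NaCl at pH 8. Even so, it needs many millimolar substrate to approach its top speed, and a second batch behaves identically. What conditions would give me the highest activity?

Your protein is probably fine, but plain buffer leaves much of its capacity unused. Make the reaction 55% glycerol and expect kcat/KM to rise around sevenfold, with kcat more than doubling. The likely reason is that glycerol favors cysteamine chelating the ferrous iron instead of attaching through sulfur alone.

A 1 mL assay takes 688 µL of 80% glycerol (reduced for any in your enzyme), 40 µL of 0.5 M HEPES at pH 8 and 50 µL of 1 M NaCl, with water and reactants making up the balance. Blend well, air-equilibrate at 25 °C, add ADO, and initiate with fresh cysteamine. Maintain gentle aeration.

Don't settle for 5%, which barely helps, or swap in sucrose, PEG-200 or BSA, which inhibit.

This has not been widely confirmed, so measure initial rates at 0, 40 and 55% at your working substrate concentration, with no-enzyme controls. Verify hypotaurine formation against solvent-matched standards, because oxygen consumption can be uncoupled. Always report the percentage, and compare kinetics only at equal glycerol content.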